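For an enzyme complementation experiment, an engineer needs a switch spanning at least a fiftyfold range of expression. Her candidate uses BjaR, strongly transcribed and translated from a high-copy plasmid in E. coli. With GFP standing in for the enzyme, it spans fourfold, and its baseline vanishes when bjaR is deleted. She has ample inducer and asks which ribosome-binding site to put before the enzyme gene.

Most people would first weaken the enzyme's site, but that scales both states together and preserves the fourfold range. A simple model shows what changes the ratio.

Let x be activator abundance relative to the active amount that half-fills the promoter, and let e be its small relative activity without ligand. With output capacity V, baseline and plateau are

b = Vex/(1 + ex) and a = Vx/(1 + x).

Therefore a/b = (1 + ex)/[e(1 + x)].

For enormous x, this approaches one. Reducing x lowers baseline occupancy while induced occupancy stays nearly full, provided x remains well above one. If surplus BjaR also drains V, the plateau rises, although that explanation is unproven.

She should therefore cut BjaR translation a hundredfold or more, trying BBa_B0033 with and without an inefficient start codon. A larger fraction of BjaR must now bind ligand, so the half-maximal dose EC50 rises. She should fit new dose responses, induce at EC50 × 19^(1/h) or above, where h is the Hill coefficient, and confirm fiftyfold induction over a measurable baseline. Only then should she choose the enzyme's site to position that range.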